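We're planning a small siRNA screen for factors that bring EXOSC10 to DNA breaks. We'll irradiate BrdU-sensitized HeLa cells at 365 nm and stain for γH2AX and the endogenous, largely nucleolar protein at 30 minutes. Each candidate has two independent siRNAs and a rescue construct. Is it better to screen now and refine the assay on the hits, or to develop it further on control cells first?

Off-target effects are what most reviewers would ask about, but your paired siRNAs and rescues cover those.

I'd think harder about screening for the loss of a signal that represents only a sliver of the protein. When the rest is gathered in a bright compartment, it overwhelms the image, and probably little is available to respond. Even normal cells may then score low, leaving less room to detect a decrease.

With EXOSC10 gathered in nucleoli, real stripes in your non-targeting control will tend to be called negative. A knockdown that abolishes recruitment could look much the same, and you can't refine a hit that you never picked up.

So develop the assay first, by adding a release step. Treat with 40 nM actinomycin D for one hour before irradiation, which preferentially inhibits RNA polymerase I and lets EXOSC10 spread into the nucleoplasm. Don't push the dose in search of better contrast: recruitment appears to need polymerase II transcription, and inhibiting that would flatten your controls again. In the pilot, include an irradiated dish without drug, and a drug-only dish for background γH2AX.

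Once control stripes are prominent, give every knockdown the same hour by staggering the dishes, and verify that release is equivalent among them. Score the percentage of γH2AX stripes containing EXOSC10, using 20–30 cells per preparation in three experiments.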